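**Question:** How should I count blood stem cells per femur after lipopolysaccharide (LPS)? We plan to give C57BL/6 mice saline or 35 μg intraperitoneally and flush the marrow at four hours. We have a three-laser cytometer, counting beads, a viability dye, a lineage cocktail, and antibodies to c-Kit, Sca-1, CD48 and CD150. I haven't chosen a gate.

**Best answer:** People usually worry that neutrophils leaving the marrow will distort percentages, but your beads give absolute counts.

A subtler issue is that you'll recognise stressed cells by proteins they might stop displaying, in which case they would be scored as gone. In fly larval tissue, a stress reporter fades in cells far along in dying, probably because of death itself, so only survivors seem to respond. In your system, the stem cell marker CD201 drops after LPS, and gates requiring it show false depletion.

That error needs a defining marker to change. At your dose, strain and time, the markers you list hold steady, although the evidence is limited to those conditions.

Use the conventional gate in both groups: live singlets, lineage-negative, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺. Divide stem cell events by bead events, multiply by beads added, and divide by the fraction of the femur's marrow stained.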